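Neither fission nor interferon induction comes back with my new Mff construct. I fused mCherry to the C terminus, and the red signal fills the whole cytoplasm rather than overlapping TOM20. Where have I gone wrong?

The C-terminal tag is almost certainly the problem. Mff is a tail-anchored protein, with its transmembrane segment and a very short basic tail at the extreme C terminus. Adding mCherry after them interferes with insertion into the outer membrane, leaving the fusion in the cytosol, where it cannot recruit Drp1 to mitochondria. Cytosolic Mff can still support MAVS signalling, so the interferon failure may reflect obstruction by the tag or a separate problem.

For the next attempt, I would do the following.

1. Move mCherry to the N terminus with a flexible linker of 10 to 15 residues. Remove the mCherry stop codon, restore the native Mff stop, and sequence the plasmid to confirm that the anchor is intact and in frame.
2. Run untagged Mff of the same isoform and mCherry alone alongside it, so that you can separate tag effects from a failure of the rescue itself.
3. Keep expression near endogenous levels with a weak or inducible promoter, since excess Mff fragments mitochondria and may distort signalling.
4. Image a transient transfection at about 24 hours. Dim cells should show overlap with TOM20, often in puncta, and shorter mitochondria. A few separate dots are expected because Mff also goes to peroxisomes.
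5. Once localisation is right, measure IFNB1 by qPCR about 6 hours after poly(I:C) transfection, with parental, knockout and unstimulated controls. Do this transiently before making stable lines. In fibroblasts at least, stable wild-type Mff can fail to restore interferon, probably through excess phosphorylation at its inhibitory AMPK site.

While you clone, blot the current cells for mCherry and Mff. Free mCherry from cleavage or internal initiation also gives diffuse fluorescence, and runs near 27 kDa, whereas the intact fusion should be roughly 55 to 70 kDa, depending on isoform. Mostly intact fusion supports failed targeting.

If the N-terminal fusion localises but rescues poorly, mCherry may be obstructing the nearby Drp1-binding motifs. Use a small N-terminal FLAG or HA tag, or untagged Mff with IRES-mCherry. Avoid putting Mff upstream of a 2A peptide, which leaves extra residues on its tail. If untagged Mff also fails, check the isoform and expression level.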